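Making more of a protein achieves little if the cell doesn't send it to the right place. Immune cells called macrophages can be induced to make abundant CALHM6, a channel linked to ATP release, and still fail a test that works for a sister channel. CALHM6 probably remains indoors until activation moves it to the outer membrane, so its ability is underestimated.

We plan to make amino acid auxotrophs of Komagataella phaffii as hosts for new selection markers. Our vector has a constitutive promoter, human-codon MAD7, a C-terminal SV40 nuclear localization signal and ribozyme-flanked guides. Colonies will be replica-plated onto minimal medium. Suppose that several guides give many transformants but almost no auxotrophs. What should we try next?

This plan also provides for production and leaves arrival unverified.

| Role | Macrophage | Yeast |
|---|---|---|
| Protein | CALHM6 | MAD7 |
| Site of action | Cell surface | Nucleus |
| Suspected holding place | Cell interior | Cytoplasm |
| Tempting verdict | The channel is inactive | The nuclease is weak or scarce |

The comparison points to transport, but can't supply the fix. Macrophages are given a stimulus, while MAD7 is given a different signal.

Try the signal from the yeast's own Set7 protein. With human-codon MAD7, it can lift disruption from a few percent to more than half, though this hasn't been tested widely, and it might avoid a toxic nuclear excess rather than improve entry. Don't rely on host codon optimization, which can reduce transformant numbers and extinguish editing even with Set7.

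Because the two choices interact, build single C-terminal Set7 and SV40 versions of several coding sequences. Compare them with one GUT1 guide, counting transformants and scoring 40–70 per construct for poor growth on glycerol. Return to the amino acid genes with the best combination and at least two guides each.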